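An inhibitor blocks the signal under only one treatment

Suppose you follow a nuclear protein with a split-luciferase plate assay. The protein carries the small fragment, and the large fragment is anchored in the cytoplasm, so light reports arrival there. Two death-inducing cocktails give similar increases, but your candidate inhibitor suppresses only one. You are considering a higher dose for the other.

Before changing the dose, find out whether both signals represent selective release. Equal light does not establish a shared mechanism. A protein can leave the nucleus without its paralog in one death setting and with it in another, and a reporter on the target alone cannot show the difference.

Put the same fragment on a nuclear paralog in the same host line. Verify the resting location of both by microscopy. Read both reporters under vehicle and each cocktail at matched times before rupture, and image companion wells to confirm the movement.

When only the target moves, record selectivity relative to that paralog for that cocktail. When both move, test an inert nuclear reporter. If it gets out, suspect general leakage or failing transport, and if it stays in, suspect regulation of the pair. When neither moves, check that the cocktail worked and read later. Without a working comparator, mark selectivity as untested.

Analyze the cocktails separately, and titrate the inhibitor under those that move the target while its paralog stays nuclear.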